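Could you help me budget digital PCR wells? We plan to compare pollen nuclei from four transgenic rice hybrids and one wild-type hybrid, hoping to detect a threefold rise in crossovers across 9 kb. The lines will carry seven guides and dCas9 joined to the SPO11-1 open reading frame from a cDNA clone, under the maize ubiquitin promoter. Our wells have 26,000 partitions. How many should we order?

Any well count assumes an effect to detect, and yours depends on a gene working without its introns. Genes trimmed this way sometimes lose activity, because splicing can influence both how much protein appears and which forms are made.

In rice, your kind of fusion can fail to complement spo11-1, possibly for one of those reasons. Experience differs between labs, but I would expect little stimulation, and more wells would only measure that absence more precisely. Assay error also shrinks a real effect: true rates of three and one per thousand look like a twofold difference once one false call per thousand is added to each.

Before ordering, rebuild with intron-containing genomic SPO11-1. Schedule a check that it restores seed set in homozygous spo11-1 plants, against dCas9 alone, and that it remains full length in anthers.

Then budget for a sixth sample in every run, mixed pollen from the two parents, in which any recombinant is false. Load 1,000–2,000 nuclei per well and assume that 20% will be genotyped, so each 10,000 typed nuclei will take 25–50 wells. Use pilot counts to set the total. Calculate (test − background)/(control − background), carry through the uncertainty of all three counts, and report the uncorrected ratio beside it.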